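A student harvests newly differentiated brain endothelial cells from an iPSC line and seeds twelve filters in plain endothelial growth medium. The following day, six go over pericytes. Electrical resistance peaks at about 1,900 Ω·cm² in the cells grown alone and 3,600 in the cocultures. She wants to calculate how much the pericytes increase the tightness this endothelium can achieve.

Let B be well-plated resistance, f the fraction retained after plating stress, and g the true enhancement. Monocultures read fB. If pericytes repair the stress, cocultures read gB. Their ratio is therefore g/f.

Without ROCK inhibitor, f can be about one half, even for fresh cells, so g = 1 looks like a doubling.

To isolate g, bring f toward one. Seed every filter with 10 µM Y-27632, remove it after 24 hours, and then introduce pericytes. Because f may vary between lines, estimate it by dividing inhibitor-free by inhibitor-plated monoculture resistance.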